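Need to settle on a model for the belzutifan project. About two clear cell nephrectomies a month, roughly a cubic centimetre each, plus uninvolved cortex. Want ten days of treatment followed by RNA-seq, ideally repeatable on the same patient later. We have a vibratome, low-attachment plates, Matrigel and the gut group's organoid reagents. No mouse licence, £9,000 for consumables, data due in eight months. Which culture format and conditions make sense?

I'd use unpassaged tumour spheroids in your low-attachment plates, freezing half of each specimen for repeats. Organoid lines expand slowly, and eight months leaves little time to recover from failures.

Digest with collagenase and DNase for 30 to 45 minutes, then seed about 10,000 viable cells per U-bottom well in DMEM/F12 with 10% FBS and 2% Matrigel. Include 10 µM Y-27632 while they aggregate for three days. Treat with 1 µM belzutifan or DMSO, refreshing every two to three days, in triplicate pools of about 12 wells. Use ordinary incubator oxygen, since VHL loss already stabilises HIF-2α.

For a renewable supply, grow spare cells in Matrigel domes using the gut group's base with B27, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 10 µM SB202190 and 50 ng/mL EGF, plus Y-27632 for a week. The tumour generally needs EGF, but leave out their A83-01 and R-spondin, which favour normal kidney cells.

Pilot the first two patients for day-ten viability, RNA yield and recovery from freezing in 90% FBS with 10% DMSO. Confirm that the VHL variant or 3p loss persists in both formats, using cortex as the normal reference. Judge response by CCND1 and VEGFA qPCR, because belzutifan often barely affects growth in culture.

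Aim for six patients by month five, allowing roughly £5,000 for 36 libraries, £1,000 for genotyping and £3,000 for culture.

If spheroids fail, use the organoids or early adherent cultures of CA9-sorted cells. Vibratome slices, cut at 300 µm, are better if the microenvironment matters most, but are only dependable for a few days. Meanwhile, work up your qPCR on 786-O cells.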